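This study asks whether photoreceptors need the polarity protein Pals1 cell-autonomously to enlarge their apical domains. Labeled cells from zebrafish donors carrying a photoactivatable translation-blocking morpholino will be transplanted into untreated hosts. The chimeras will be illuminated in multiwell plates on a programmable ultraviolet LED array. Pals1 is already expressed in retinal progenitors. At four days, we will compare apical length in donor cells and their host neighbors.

The primary comparison will use chimeras illuminated at 30 hours post fertilization, about 22 hours before differentiation begins. Donor cells retain previously made Pals1 after translation stops, so illumination within ten hours of differentiation could leave them looking normal and falsely suggest rescue by their neighbors. Because the necessary lead is uncertain, a pilot at 24, 30, 36 and 42 hours will confirm or revise this choice, favoring the latest effective time that preserves layering. We will interpret an absent difference only if donor cells have lost Pals1 staining by 52 hours.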